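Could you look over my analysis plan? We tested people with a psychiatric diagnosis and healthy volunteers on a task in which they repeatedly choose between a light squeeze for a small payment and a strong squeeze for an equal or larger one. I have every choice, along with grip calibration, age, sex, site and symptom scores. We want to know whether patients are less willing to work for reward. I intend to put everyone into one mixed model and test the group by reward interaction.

Before fitting it, count the people who chose hard on every trial, even when it paid nothing extra. These inflexible responders can be about three times as common among patients. They can make patients look more willing to work at low reward while hiding a high-reward deficit in the rest. Your model may not absorb them, because normally distributed random effects can describe a cluster at the ceiling poorly.

If a fraction p always chooses hard and the others do so at rate f, the group mean is p + (1 − p)f. The subgroup therefore raises the curve and multiplies its slope by 1 − p.

Prespecify this plan:

1. Plot each person's proportion of hard choices against reward. Flag always-hard and always-easy responders separately.
2. Report both frequencies by group and compare them with Fisher's exact test.
3. Fit the same mixed logistic regression with and without the flagged people. Include group, reward, their interaction, age, sex, site, and participant intercepts and slopes. State which fit is primary.
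4. From both fits, report group contrasts with confidence intervals at each reward and for the high-minus-low difference.
5. Compare flagged and other participants on symptoms and calibrated force, accounting for diagnosis.
6. Check symptom associations in both samples.

The reduced fit has its own bias. Exclusion selects on the outcome and mechanically lowers the mean more in the group losing more always-hard responders. If the fits disagree, report two findings: how often each group responds inflexibly, and how the flexible responders differ. Avoid calling inflexibility high motivation, since its cause is unknown. If you are still recruiting, allow for losing a quarter of your patients.

Results vary between labs, so let your own counts show whether this applies. When inflexibility is rare and balanced, it matters little.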